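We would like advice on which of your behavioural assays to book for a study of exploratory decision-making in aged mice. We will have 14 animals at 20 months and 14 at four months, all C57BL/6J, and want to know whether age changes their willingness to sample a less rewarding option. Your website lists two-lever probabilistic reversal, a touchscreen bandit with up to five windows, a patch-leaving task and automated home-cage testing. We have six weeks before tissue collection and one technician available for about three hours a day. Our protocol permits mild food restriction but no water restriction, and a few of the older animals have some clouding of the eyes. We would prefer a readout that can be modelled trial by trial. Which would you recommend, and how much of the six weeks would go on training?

We recommend two-lever probabilistic reversal. It needs little vision, works with food rewards and gives trial-by-trial choices that are straightforward to model. Allow about three of your six weeks for restriction and training, with the older mice setting the pace.

- Week 1 covers handling, magazine training and gradual restriction to about 90% of free-feeding weight. Agree targets for the older mice with your vet, using body condition too.
- Weeks 2 and 3 cover lever pressing, then discrimination at 80% versus 20% reward until choices plateau.
- Weeks 4 and 5 provide 10 to 14 test sessions at those odds, aiming for about 100 trials each. Run two or three before starting reversals.
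- Week 6 is a buffer for slow learners and any refeeding before tissue collection.

With 30-minute sessions, 28 mice need four runs in seven or eight chambers, which just fills three hours including changeovers and weighing. Please confirm chamber numbers and weekend cover when booking. Mix ages within runs, and use sound cues and small rewards, such as 10 microlitres of milkshake, to delay satiety. Choose a loud, low-frequency click, because C57BL/6J mice lose high-frequency hearing early.

Choosing the poorer lever can reflect slow learning or habit as well as exploration. After reversal it is usually the old favourite, and habit can outlast relearning, so even late-block choices are ambiguous. The sessions before the first reversal give a cleaner measure, since habit and value agree there. We would also fit learning rate, inverse temperature and a gradually fading trace of past choices hierarchically. Simulate your schedule to check that this separates habit from randomness, and report both interpretations if it cannot. Record omissions and collection latencies to check motivation. With 14 per group, expect to detect only large age differences.

Home-cage testing is the best fallback if chambers or staff time are short, provided it can run on food rewards with water freely available. Patch leaving is better if your main interest is when mice abandon a declining resource. We would skip the touchscreen, since cloudy eyes could masquerade as an age effect on choice and training could take most of your time.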